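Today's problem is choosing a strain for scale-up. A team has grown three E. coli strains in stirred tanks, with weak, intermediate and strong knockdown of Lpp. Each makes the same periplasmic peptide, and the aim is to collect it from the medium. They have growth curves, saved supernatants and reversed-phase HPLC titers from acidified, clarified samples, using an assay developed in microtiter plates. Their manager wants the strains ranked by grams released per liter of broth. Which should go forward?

You cannot rank them yet, because the assay's recovery may change with the very thing you are comparing. Strongly depleted cells in a tank shed outer membrane vesicles. These probably enclose the peptide and withstand acid, so HPLC can read almost zero for a productive strain while remaining usable for the weak knockdown. You could discard your best producer. Neither the plate results nor a good spike protects you, since plates are different cultures and added standard never has to escape a vesicle.

So pellet the cells and take the supernatant without acidifying or filtering it. Heat it in SDS sample buffer. Run dilutions on a Tricine gel with purified standards and a preinduction sample, then stain with Coomassie. Measure the intact band within the linear range. Divide its micrograms by the microliters of original supernatant loaded, and multiply by the broth's liquid fraction. Rank on those numbers, remembering that purification may recover less.

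The evidence for this problem is narrow, so check each strain yourselves. Accept its HPLC titers only if they match the gel within replicate error early, midway and late in the run.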